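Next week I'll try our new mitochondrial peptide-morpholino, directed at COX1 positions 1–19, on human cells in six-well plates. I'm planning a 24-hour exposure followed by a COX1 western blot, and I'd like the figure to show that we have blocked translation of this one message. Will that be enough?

Most people would start with that blot and assume the message survives. But blots include old protein, and in one human line this morpholino also swiftly depletes the mRNA. Pulse-label with [35S]methionine under emetine, run separate RT-qPCR, and add wells with an internal-site conjugate (181–199).

If you include a ribosome inhibitor, check its effect yourself, because labs' results conflict. Unreduced RNA there wouldn't prove a morpholino artifact. Should COX1 synthesis and message both fall selectively, show both, and leave the cause unassigned between arrested translation and 5′ binding.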